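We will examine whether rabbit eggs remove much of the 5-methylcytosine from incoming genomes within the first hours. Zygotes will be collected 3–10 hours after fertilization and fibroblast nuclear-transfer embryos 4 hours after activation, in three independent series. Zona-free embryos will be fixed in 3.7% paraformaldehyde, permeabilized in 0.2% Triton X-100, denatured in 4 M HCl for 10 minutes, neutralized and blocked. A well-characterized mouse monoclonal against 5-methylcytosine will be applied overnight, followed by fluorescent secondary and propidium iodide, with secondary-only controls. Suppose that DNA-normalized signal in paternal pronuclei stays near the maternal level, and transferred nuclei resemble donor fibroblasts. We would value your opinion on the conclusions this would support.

Acid denaturation exposes methylated cytosines to the antibody, and normalizing to propidium iodide allows for differences in DNA content and compaction. The maternal pronucleus provides a reference processed within the same egg, while donor fibroblasts provide the starting level for transferred nuclei. Extensive removal would appear as a clear fall against those references.

Could reliance on one monoclonal mislead? Poor sensitivity or selective reactivity would be a concern if paternal or transferred nuclei stained weakly, because failed detection could then pass for demethylation. Here they retain their signal. Concealing a major loss would require substantial binding to something else in those nuclei, which is unlikely for a well-characterized antibody, and the secondary-only controls check background from the detection step.

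Consistent results across three series would support the conclusion that rabbit eggs do not remove much of the 5-methylcytosine from the paternal genome, relative to the maternal one, during the 3–10 hours sampled, or from fibroblast nuclei by 4 hours after activation. Modest, locus-specific or later changes would remain possible.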